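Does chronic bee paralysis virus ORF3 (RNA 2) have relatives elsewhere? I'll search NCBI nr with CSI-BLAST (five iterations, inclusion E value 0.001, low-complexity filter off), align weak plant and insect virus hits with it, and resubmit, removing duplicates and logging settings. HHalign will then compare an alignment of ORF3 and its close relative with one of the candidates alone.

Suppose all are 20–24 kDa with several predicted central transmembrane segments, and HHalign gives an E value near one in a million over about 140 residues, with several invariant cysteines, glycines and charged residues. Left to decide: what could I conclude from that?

The main alternative to common ancestry is that unrelated membrane proteins resemble one another because they all contain hydrophobic helices. With the low-complexity filter off, that could certainly produce some weak initial hits. To explain your final result, though, it would have to account for an alignment of about 140 residues, covering most of each protein, with invariant cysteines, glycines and charged residues in matching positions. Generic membrane similarity mostly matches interchangeable hydrophobic residues. Glycines alone would be modest evidence, but the whole pattern is hard to obtain that way, and the similar sizes and membrane organisation fit it.

I also considered circularity, since adding weak hits to a profile helps it find those same sequences again. The resubmitted search is therefore not independent confirmation. Your HHalign comparison, however, keeps ORF3 and its close relative on one side and the candidates on the other, so shared sequences cannot create the match. The candidates were selected for resembling ORF3, which makes a pairwise E value somewhat optimistic, but one in a million leaves a useful margin, and conservation across the divergent members adds support.

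You could reasonably conclude that ORF3 is homologous to these plant and insect virus proteins, forming a family of small membrane proteins that probably share a fold. The invariant residues are good candidates for structural or functional importance. The match alone would not establish their function, or show that the viruses as a whole are closely related, since individual genes can move between lineages.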